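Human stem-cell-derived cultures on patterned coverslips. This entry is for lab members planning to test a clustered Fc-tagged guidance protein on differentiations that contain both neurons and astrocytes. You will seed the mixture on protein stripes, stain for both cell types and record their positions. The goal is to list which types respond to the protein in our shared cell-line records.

1. Run a dose series, raising protein and clustering antibody together. In mouse forebrain cultures, EphB1-Fc can repel one population at a dose that leaves another responsive population evenly spread. Human cultures need their own check.
2. Match an Fc-only control to each dose in molarity and antibody, to expose coating artefacts.
3. Score cell types separately, correcting for stripe area, because pooling can hide opposite responses.
4. Enter persistent even spreads as "no preference at these doses", since cells may still detect the protein.
5. If only a higher coating reveals a preference and its control stays even, use that coating.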